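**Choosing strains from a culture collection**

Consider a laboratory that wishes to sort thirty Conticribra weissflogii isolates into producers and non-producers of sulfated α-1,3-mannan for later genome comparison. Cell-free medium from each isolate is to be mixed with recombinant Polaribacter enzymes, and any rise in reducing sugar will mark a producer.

The important detail is that the enzymes will meet unpurified medium. Although it has not been documented systematically, they can be inactive there while digesting pure mannan well. False non-producers would then corrupt the genome comparison.

Enrich each medium by anion exchange, which both concentrates the mannan and separates it from other anionic glycans. Wash those off at 0.5–1.2 M NaCl, collect the 1.35–2.5 M fraction and desalt it. About a fifth of the mannan is lost.

Digest each fraction with PbSulf1-GH195 and PbGH92_1, with and without a pure mannan spike near the screening threshold. Include the same spike in buffer, along with heat-inactivated controls, and measure reducing ends by PAHBAH. Establish the detection limit from a mannan dilution series, allowing for enrichment and loss.

Is enrichment certain to work? No. It addresses both proposed causes, inhibition by other glycans and excessive dilution, but neither is proven, and each isolate needs its own spike check.

Score a negative isolate as "not detected", with the limit, only when its spike gain matches that in buffer and the threshold is detectable. Hold other negatives out of the comparison as inconclusive, enrich further and retest.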